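An enzymologist who finds singly hydroxylated arginine naturally assumes that it is on its way to the doubly hydroxylated product. Yet that product can decay to singly hydroxylated forms without any enzyme. A supposed intermediate may thus come from breakdown, making an orderly enzyme seem indiscriminate.

A virologist may likewise trust refrigerated respiratory syncytial virus to stay native. Within days, however, much of its fusion protein can snap irreversibly into another shape, while an antibody that recognizes both shapes reports nothing amiss. The mechanisms differ, but both samples trade an early form for a later one while they wait.

**Exercise**

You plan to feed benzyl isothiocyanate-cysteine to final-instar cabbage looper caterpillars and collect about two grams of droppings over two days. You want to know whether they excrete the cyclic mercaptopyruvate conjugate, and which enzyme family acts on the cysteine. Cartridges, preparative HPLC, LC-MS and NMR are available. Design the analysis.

**Solution**

The inference depends on a structure staying unchanged between animal and detector, and every handling step gives later forms time to build up. With sulforaphane in beetles, a 4-amino analogue retaining the cysteine nitrogen turns into the mercaptopyruvate (hydroxy) form during purification. It dwindles, as the doubly hydroxylated arginine and native viral protein can. In caterpillars this is only a suspicion, but it could make oxidation look like transamination.

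Do not assign an aminotransferase from the isolated product alone. Search fresh crude extract by LC-MS, 0.984 Da below the hydroxy form. Collect any such peak and reinject it over time: conversion should shrink it as the hydroxy peak grows. Then feed the [¹³C₃,¹⁵N]cysteine conjugate. If the amino form gains four daltons, prioritize enzymes that oxidize amino groups. If it is absent even from fresh samples and short tissue incubations, and turnover needs a keto acid, pursue aminotransferases.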